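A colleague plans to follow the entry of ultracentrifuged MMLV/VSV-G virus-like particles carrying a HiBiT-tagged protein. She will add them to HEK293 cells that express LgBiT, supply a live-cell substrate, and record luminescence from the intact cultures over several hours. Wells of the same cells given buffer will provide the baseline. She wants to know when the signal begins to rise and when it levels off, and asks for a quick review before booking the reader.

The buffer-treated baseline is adequate. Concentrated MMLV/VSV-G particles do give signal without any tag in the lytic HiBiT assay, and there they need an identically processed untagged control. Her measurement, however, is made in living LgBiT-expressing HEK293 cells, where untagged particles read near baseline. She should give the control wells the same volume and substrate, read them on the same schedule, and subtract their mean at each time point. The onset and plateau can then be taken from the corrected curve. The plan should go ahead as written.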